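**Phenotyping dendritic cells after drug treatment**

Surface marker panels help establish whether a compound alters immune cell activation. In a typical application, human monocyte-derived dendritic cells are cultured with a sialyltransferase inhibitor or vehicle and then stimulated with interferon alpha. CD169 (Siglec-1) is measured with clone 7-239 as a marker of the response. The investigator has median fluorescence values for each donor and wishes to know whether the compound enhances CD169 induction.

Any treatment that lowers sialylation may change how readily this marker stains. Sialic acids on the cell surface mask Siglec-1 from 7-239, notwithstanding its nanomolar binding, so their loss can imitate induction. Base the abundance comparison on 7D2, another ligand-blocking clone that is far less sensitive to masking.

Titrate both antibodies on inhibitor and vehicle cultures, stain in separate tubes, and assess sialylation with MAL-II lectin. For each clone, divide the inhibitor median by the vehicle median after background subtraction. A rise largely confined to 7-239 points to improved access. A substantial rise in both calls for independent measurement, such as immunoblotting of biotinylated surface protein.

The contrast between these clones is known only from limited work in engineered cells and requires validation in dendritic cells. Expose some stimulated vehicle cells to neuraminidase or buffer and calculate the same ratios. A reproducible 7-239 increase with little movement in 7D2 supports using the latter as the reference, particularly if Siglec-1-dependent binding of GM3 liposomes also increases.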